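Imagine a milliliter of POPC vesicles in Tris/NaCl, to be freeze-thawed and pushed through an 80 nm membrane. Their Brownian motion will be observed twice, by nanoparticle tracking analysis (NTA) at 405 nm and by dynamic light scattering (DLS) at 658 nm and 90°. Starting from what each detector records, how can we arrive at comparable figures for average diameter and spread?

DLS records intensity fluctuations, whose cumulant fit yields a diameter and polydispersity index (PDI). NTA records individual paths.

A vesicle of diameter d diffuses with D = kT/(3πηd), where η is viscosity. Over n independent two-dimensional steps lasting Δt, its mean squared displacement (MSD) is gamma-distributed with shape n and mean 4DΔt. This defines Lᵢⱼ, the likelihood of track i given size j.

Exclude short, noisy tracks. Maximize the likelihood by starting with equal number fractions w and repeating

wⱼ ← average over i of (wⱼLᵢⱼ / ΣₘwₘLᵢₘ)

until chi-squared between observed and predicted MSD histograms changes by less than 1%.

Because DLS weights by intensity, multiplying w by thin-shell scattering seems the logical next step. In such vesicles, however, it hardly reconciles the means and typically leaves relative variance (RV) about 40% below PDI, probably because it suppresses both tails. Omitting it roughly halves the average gap.

The last step is therefore empirical. Using the unconverted fractions, compare μ = Σwⱼdⱼ with the DLS diameter, and RV = Σwⱼ(dⱼ − μ)²/μ² with PDI.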